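A cytometrist would expect a tight-binding antibody to find every receptor. According to my reading, though, Siglec-1 holds sugars on its own cell that keep one such antibody from labelling it fully. Clip the sugars off, and the extra staining imitates upregulation.

Something similar happens in Pseudomonas biofilms, where RNA bound to DNA fibres is almost invisible to fluorescent probes until a little DNase opens up the fibres. Both signals depend on exposure as much as on quantity.

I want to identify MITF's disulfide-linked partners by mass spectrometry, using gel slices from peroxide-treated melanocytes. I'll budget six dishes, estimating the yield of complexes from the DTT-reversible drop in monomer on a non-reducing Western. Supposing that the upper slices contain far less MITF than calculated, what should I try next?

My budget converts lost binding into material gained elsewhere. That fails whenever molecules stay put but become unrecognisable. Oxidised MITF monomer is probably my sugar-covered receptor, though nobody has identified what covers it. I'd overpredict the yield, then waste weeks improving extraction of complexes that were never there. And whereas removing sugars simply exposes the receptor, reducing my lysate also destroys the complexes I want to count.

The band can vanish and return with DTT while most MITF runs at monomer size throughout. So before repeating the preparation, I'll measure the distribution on a diagonal gel. I'll block thiols with 100 mM N-ethylmaleimide for five minutes before lysis, separate without reductant, and only then reduce the excised lane in 500 mM DTT at 65 °C for 15 minutes. After a second gel and blot, I'll compare the diagonal monomer spot with the spots released from larger species, and scale the harvest to that rough proportion.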